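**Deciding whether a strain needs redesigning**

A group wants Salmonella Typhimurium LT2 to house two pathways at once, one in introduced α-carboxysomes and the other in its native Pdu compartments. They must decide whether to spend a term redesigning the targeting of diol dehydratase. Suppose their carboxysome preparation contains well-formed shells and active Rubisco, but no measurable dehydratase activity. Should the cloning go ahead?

The telling detail is that the dehydratase was sought only in a carboxysome preparation. When LT2 makes both compartments, that preparation lacks detectable dehydratase activity even though the Pdu procedure recovers it from the same strain. The Pdu procedure, in turn, yields no detectable Rubisco activity. Well-formed shells are no assurance of completeness, because both products contain intact polyhedra of similar size, and both contain carboxysome shell proteins. The group could spend months correcting a targeting defect that does not exist.

To put the decision on a sound footing, grow a fresh culture and divide it before lysis. Process one share by the standard carboxysome method and the other by the standard Pdu method, modifying neither. Assay Rubisco and diol dehydratase in each at matched protein. If dehydratase activity appears in the Pdu particles, the original blank reflected the purification and gives no grounds for a redesign. Hold the cloning until those four results are available.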